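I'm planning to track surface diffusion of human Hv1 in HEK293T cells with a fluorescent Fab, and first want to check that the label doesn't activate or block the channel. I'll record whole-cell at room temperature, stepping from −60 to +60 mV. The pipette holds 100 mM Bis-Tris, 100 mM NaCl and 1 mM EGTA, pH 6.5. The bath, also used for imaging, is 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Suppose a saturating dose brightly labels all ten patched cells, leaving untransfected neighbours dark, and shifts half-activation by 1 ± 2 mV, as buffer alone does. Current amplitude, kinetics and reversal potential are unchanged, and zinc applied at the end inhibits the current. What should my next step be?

An unchanged current is only informative if the Fab was actually on the channels you recorded. Here all ten patched cells were bright at a saturating dose, and their untransfected neighbours were dark, so failed binding and general membrane stickiness are both unlikely. Saturation also makes it hard to argue that a large unlabelled population carried the current while the labelled channels were blocked.

The current itself could mislead if it were mostly leak or another conductance. However, it shows voltage-dependent activation, keeps its reversal potential and is inhibited by zinc, as expected for Hv1. Your concentrated buffers should limit the pH changes caused by proton flux. Drift during whole-cell recording is covered by the buffer control, and a shift of 1 ± 2 mV leaves little room for a meaningful gating effect, particularly with amplitude and kinetics unchanged.

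Then there is the question of whether the result carries over to the cells you will image. The bath is the same, so you aren't validating the Fab at one external pH or salt concentration and using it at another. Intact cells will have their own internal pH and resting voltage, and their channels will probably be mostly closed. Your protocol already takes channels from closed to open, though, so it gives no reason to suspect a hidden effect at rest. Tracking will also generally use less Fab than you tested.

Electrophysiology cannot show that mobility is untouched, but the main way an antibody alters diffusion is by crosslinking, and a monovalent Fab should not bridge Hv1 dimers. Its added drag in water should also be small beside the drag the membrane exerts on the channel.

I would go ahead with the diffusion measurements, in the same bath at room temperature, using the same Fab preparation at a density low enough to follow individual spots. As one precaution, image immobilized Fab with the same settings, so that localization error and stage drift aren't mistaken for slow movement. I am confident that the label does not appreciably activate or block Hv1 under these conditions, and more patching is unlikely to change that.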